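# Acute CCl4 injury and repair in mice lacking endothelial Wls

Mice that lose the Wnt secretion gene Wls from endothelium before a single carbon tetrachloride (CCl4) dose are protected from detectable liver injury. Adult Lyve1-Cre;Wls(f/f) mice have normal ALT/AST on day 2, no perivenous macrophage infiltrate and no obvious architectural change. Deletion with Cdh5-CreERT2 two weeks before dosing also prevents visible damage.

These mutants keep a few pericentral hepatocyte layers positive for Cyp2e1, the enzyme that activates CCl4. In endothelial Wls mutants, predicting a thin ring of necrosis from that staining overestimates injury. Even in normal livers, one or two positive layers survive at the outer edge of the necrosis. The mutant's residual cells may activate too little CCl4 to die, but this has not been shown. Protection is not established for higher or repeated doses, other toxicants or times before day 2.

Other mouse zonation mutants respond differently to acute CCl4. Stellate cell depletion cuts Cyp2e1 by about 70% and injury by nearly 80%. Stellate Rspo3 deletion narrows the Cyp2e1 zone and reduces mainly midzonal necrosis. Both preserve pericentral glutamine synthetase (GS). Endothelial Rspo3 deletion affects GS but leaves Cyp2e1 and injury unchanged. A narrow Cyp2e1 band or weakened pericentral markers alone therefore do not predict complete protection, so measure initial injury in each genotype.

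Deleting Wls first suits questions about susceptibility. To study repair, dose first.

1. Use Cdh5-CreERT2;Wls(f/f) mice that have not yet received tamoxifen. Treat Cre-only littermates identically, and include both genotypes given vehicle instead of CCl4.
2. On day 0, inject CCl4 intraperitoneally at 1 μL/g body weight, diluted fourfold in corn oil.
3. Follow with three consecutive daily intraperitoneal tamoxifen doses of 250 mg/kg each.
4. Measure ALT/AST on day 2, and stain for perivenous F4/80-positive macrophages on day 5. Expect similar ALT/AST rises, with infiltrates in both genotypes.
5. Stain for GS, Cyp2e1 and E-cadherin on days 5, 7 and 15. Controls regain zonation, whereas mutants have almost no GS, a narrow Cyp2e1 zone and perivenous E-cadherin through day 15.
6. Compare each genotype with its vehicle group. Deletion alone produces the same marker pattern by two weeks, so these markers alone cannot separate failed repair from lost maintenance of zonation.

Pilot your schedule with about three mice per genotype, plus vehicle-treated mutants. Compare ALT/AST on days 1 and 2 and necrosis on day 2. If injury matches, proceed. If deleting first reduces injury, dose first and recheck. If injury differs despite dosing first, do not attribute later differences to repair alone. Without a pilot, dose first and delete afterwards.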